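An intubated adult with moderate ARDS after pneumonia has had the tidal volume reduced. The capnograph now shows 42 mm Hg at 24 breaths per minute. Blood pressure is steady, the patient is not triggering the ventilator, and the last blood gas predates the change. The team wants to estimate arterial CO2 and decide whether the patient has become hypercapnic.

The usual fix is to add a constant for dead space, but the gap widens with hypercapnia, so high values get missed. Nor is the gap fixed dilution. Given time for gas mixing and slow emptying, it disappears on average.

1. Confirm that the patient can tolerate a pause, and leave inspired oxygen unchanged.
2. Select 10 breaths per minute and an inspiratory-to-expiratory ratio of 1:2, giving a 4-second expiration.
3. Apply a 10-second end-inspiratory hold. Longer expiration alone closes only part of the gap.
4. Record PCO2 as the first exhalation ends, checking for a plateau and an effort-free flow trace.
5. Return to the previous settings, and do not average immediate repeats.

Use this value without adding anything. It averages 1–2 mm Hg above PaCO2, with limits of roughly ±6.5 around that bias. A value above 48 suggests hypercapnia, but a lower one cannot exclude it.

Evidence in ARDS is sparse and confined to COVID-19, so compare with arterial blood drawn just beforehand where possible. The approach is unvalidated in severe ARDS, hypocapnia, haemodynamic instability and brain injury. Use blood gases whenever tight control matters.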